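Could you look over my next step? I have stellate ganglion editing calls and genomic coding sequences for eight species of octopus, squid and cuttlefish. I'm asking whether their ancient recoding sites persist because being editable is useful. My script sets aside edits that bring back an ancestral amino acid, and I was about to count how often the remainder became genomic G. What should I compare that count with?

Put those sites back first. Both repair and useful editing favor residues that once worked, so your filter cannot separate them. Your benchmark should be the fewest substitutions expected if editability were worthless.

For each path, hide the descendant while filtering alignments and calling ancestral editing. Require editing in two other species, including one descended from that ancestor, and average their levels.

Count recoding and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). If weak sites prefer A and stronger unwanted editing is purged no less efficiently, NA = S × Nw/Sw caps the strong sites preferring A. Expect at least NA × RN + (N − NA) × RS substitutions, where RN and RS are the path's background nonsynonymous and synonymous A-to-G rates. Simulate rate and count uncertainty, taking P as the share of totals no greater than yours.

A shortfall supports adaptation for the set as a whole. Groups disagree on even the direction of the coleoid signal, so rerun with different species and, separately, a different calling rule.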